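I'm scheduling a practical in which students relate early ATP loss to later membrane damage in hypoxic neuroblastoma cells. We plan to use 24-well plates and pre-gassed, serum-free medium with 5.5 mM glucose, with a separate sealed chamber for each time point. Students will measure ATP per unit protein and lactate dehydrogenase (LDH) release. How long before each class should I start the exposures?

Reoxygenation during sampling would be the common worry, but separate chambers dispose of it.

Your timetable depends on how quickly a shortage develops, and the plan also removes something that drives consumption. When use slows enough to match the remaining supply, the expected collapse comes late or never.

Without serum, these cells probably spend little enough on making protein to live on glycolytic ATP. They can look nearly unharmed even at 72 hours, so any starting time might leave the class concluding that oxygen hardly matters.

Fix the medium before booking the room, since omitting serum can take away the very injury you want to show. Use complete medium with 10% fetal calf serum, gassed with 95% N₂/5% CO₂ for about 15 hours, and give students cell-free blanks for the LDH assay. Provisionally, start the ATP plates 12 hours before class and the LDH plates 48 to 72 hours before. Wells with 5 µg/mL cycloheximide should demonstrate protection by slowed translation.

Those timings and the serum effect come from one line. Other labs' experience varies, and is reversed in some non-neuronal tumour cells. Rehearse with and without serum, in hypoxia and air, reading LDH at 24, 48 and 72 hours, and set the timetable from that.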